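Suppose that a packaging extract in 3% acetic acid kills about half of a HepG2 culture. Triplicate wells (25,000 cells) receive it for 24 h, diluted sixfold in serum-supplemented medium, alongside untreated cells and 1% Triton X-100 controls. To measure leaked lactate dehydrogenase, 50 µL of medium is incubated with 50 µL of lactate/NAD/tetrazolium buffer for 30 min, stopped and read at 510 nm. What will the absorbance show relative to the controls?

Let's follow the enzyme from cell to reader. If half the cells rupture and their lactate dehydrogenase stays active, we expect a signal about midway between untreated cells and Triton. But that enzyme has to survive in the treatment medium, so we need to know what the extract does to it.

Acetic acid at 3% is about 0.5 M, and a sixfold dilution leaves about 83 mM. Against that, we have roughly 25 to 45 mM bicarbonate and a little buffering from serum. The acid overwhelms both, giving a pH of roughly 4.5 to 5. Hours at that pH and 37°C will largely inactivate the enzyme, whether it has leaked or is still inside acidified cells. Our Triton control releases its enzyme into neutral medium, where it stays active.

Could the assay buffer rescue us? We mix it only one to one with the sample, so leftover acid may pull the reaction well below the alkaline pH that lactate oxidation favours. A strong buffer could correct that, but would not restore denatured enzyme. We should also ask what killed the cells, since this much acid could alone account for half the culture dying, and probably more.

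So we expect absorbance near or even below the untreated control, and far below Triton, falsely suggesting little or no toxicity. It can fall below untreated because the serum's own lactate dehydrogenase is inactivated too. We should neutralize the extract, confirm the medium's pH and repeat alongside identically treated 3% acetic acid, diluting further if the remaining acetate is toxic. Incubating a known amount of cell lysate in the original treatment medium would confirm the lost activity, and a dye-exclusion count would measure death independently.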